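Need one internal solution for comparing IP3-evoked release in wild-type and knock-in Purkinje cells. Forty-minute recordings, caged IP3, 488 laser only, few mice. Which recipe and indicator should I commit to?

I'd commit to potassium gluconate with Fluo-5F. Use, in mM, 130 K-gluconate, 10 KCl, 10 HEPES, 10 sodium phosphocreatine, 4 MgATP and 0.4 NaGTP, at pH 7.3 with KOH and about 295 mOsm. Add 200 µM Fluo-5F and 100 µM caged IP3 on the day, and omit EGTA, which would blunt release.

Fluo-5F excites well at 488 nm, and its Kd of about 2.3 µM is a good compromise when you don't know which way the knock-in will go. OGB-1 is better for tiny responses but saturates readily, whereas OGB-5N suits very large dendritic transients. The 488 laser won't photolyse conventional caged IP3, so you need a UV flash lamp or LED. Confirm that before using a mouse.

Freeze one batch of internal in aliquots for both genotypes, and keep the working solution cold and dark. Allow twenty minutes for loading, then uncage at fixed times and dendritic distances, using graded flashes about two minutes apart. Fluo-5F is dim at rest, so subtract background carefully before calculating ΔF/F. An identical brief depolarization a set time before each flash helps keep stores filled.

Use your first wild-type slices to set the flash range and check that a long depolarization gives a larger signal than your strongest flash. Then interleave genotypes and treat the mouse as the experimental unit.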